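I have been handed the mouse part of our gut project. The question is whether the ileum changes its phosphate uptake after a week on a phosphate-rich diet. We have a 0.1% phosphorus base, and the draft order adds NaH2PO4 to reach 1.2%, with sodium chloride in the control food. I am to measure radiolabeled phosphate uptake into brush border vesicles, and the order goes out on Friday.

What else does that salt change? I would be adding 355 mmol per kilogram, and about 80% releases a proton at blood pH. That is roughly 280 mmol of acid, which sodium chloride cannot mimic. If uptake rose, I could not credit phosphate.

So I will rewrite the order, starting with 41.3 g K2HPO4 and 17.7 g NaH2PO4 per kilogram to aim for pH 7.2. I will make identical water slurries of both finished diets and adjust until their pH agrees. The blend brings nearly 2% potassium, so I must balance that as well as sodium. Urine pH and blood bicarbonate will tell me whether the acid loads really match.

Both groups need the same feeding hours and delay before sampling. Lower renal uptake and higher urinary phosphate will confirm that the diet worked.

Acidity is only a suspected cause of paradoxical rises in uptake. The rat evidence is thin, labs disagree, and mice may differ. To check, I will keep the original acidic recipe as a third arm, with cations controlled.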